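A mutation that removes one requirement for a process may leave much of the process running. Colicin N, an antibacterial protein, needs certain surface sugars to make E. coli lose potassium. Deleting the enzyme that attaches one stops the loss, but deleting an enzyme that supplies it barely helps, possibly because a little receptor suffices.

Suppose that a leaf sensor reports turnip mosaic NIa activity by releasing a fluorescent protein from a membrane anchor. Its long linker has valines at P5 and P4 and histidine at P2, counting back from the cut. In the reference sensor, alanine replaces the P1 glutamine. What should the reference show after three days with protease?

The reference is presumed dead on the strength of one alteration, but an accumulating readout can magnify any surviving activity. It retains part of what gets recognised, as the supply mutant may. Some release is therefore plausible, and subtracting it would understate protease activity.

The molecular explanation differs. A P1 alanine can leave an NIa site cleavable, probably by creating a cut one residue upstream: the second valine now occupies P4, and alanine supplies the preferred small residue after the bond.

Build the reference with alanine at both P2 and P1, and inspect its shifted registers again. Since this remedy rests on one protein, confirm by blotting that active protease yields no fragments beyond those seen with inactive protease.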